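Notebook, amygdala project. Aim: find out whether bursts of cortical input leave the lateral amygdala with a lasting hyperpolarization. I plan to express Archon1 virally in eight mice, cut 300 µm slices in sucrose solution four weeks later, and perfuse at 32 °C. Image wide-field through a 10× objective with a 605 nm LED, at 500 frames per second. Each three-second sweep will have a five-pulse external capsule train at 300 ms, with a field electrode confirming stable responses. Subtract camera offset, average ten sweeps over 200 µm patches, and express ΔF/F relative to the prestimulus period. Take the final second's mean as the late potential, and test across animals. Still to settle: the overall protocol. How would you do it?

Archon1 dims when cells hyperpolarize, so I need to ask what else could make the last second darker than the first 300 ms. The LED is a workable excitation source, and the frame rate is ample for a slow signal. Subtracting the camera offset leaves tissue autofluorescence in the denominator, but a steady background only shrinks the response.

Drift is more serious. The baseline always comes about two seconds before the measurement, so bleaching of the indicator or background, settling of the photocycle, or LED warming would bias every sweep in the same direction. Averaging would preserve that bias, and it could be very consistent across mice. Sweeps without stimulation would measure it.

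Those blank sweeps would still lack something the stimulated ones have. A synaptic burst causes cell swelling and changes light scattering for seconds, altering both excitation and collected fluorescence. With a dim indicator averaged over 200 µm patches, this could rival a small late voltage signal. Blocking glutamate receptors would not separate the two, because it would suppress both. The field electrode confirms stable input but cannot establish a slow membrane potential change. A real hyperpolarization from GABA-B receptors or calcium-activated potassium channels is plausible, but its time course would overlap the artefact.

I would keep the preparation and acquisition and make two additions. First, I would interleave unstimulated sweeps with identical illumination and subtract their normalized average. Second, in a subset of slices, I would make whole-cell current-clamp recordings from neurons in the imaged patch during the same trains, using a potassium-based internal solution with physiological chloride. I would call the late signal hyperpolarization only if it survives subtraction and the recordings show a matching sign and time course. I am confident that drift needs correcting, and moderately concerned that scattering could mislead even afterwards.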